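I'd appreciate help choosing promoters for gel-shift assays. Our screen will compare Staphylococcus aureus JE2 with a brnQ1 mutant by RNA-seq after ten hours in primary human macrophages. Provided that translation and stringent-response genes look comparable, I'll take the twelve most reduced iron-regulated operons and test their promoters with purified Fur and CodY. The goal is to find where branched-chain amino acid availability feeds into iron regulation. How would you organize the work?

Hold the probe order until you know whether the mutant can induce anything at ten hours. This strain runs short of amino acids in human macrophages and loses induction broadly, yet passes your translation and stringent-response filter. Your top twelve could simply be the operons that wild type induces most strongly. Fur would bind its known targets in a gel without explaining their low expression.

First, move an anhydrotetracycline-inducible Cerulean construct into parent and mutant, and verify induction in culture. It provides a promoter with no connection to iron.

Second, infect macrophages as for the screen. Start a two-hour treatment with 300 ng/mL anhydrotetracycline at one hour in one set of wells and at ten hours in another, each with vehicle controls. Your decision rests chiefly on the ten-hour set. Plate matching wells as well, because a dark bacterium may be dead.

Third, fix, permeabilize and counterstain with BODIPY FL vancomycin at 1 µg/mL for 20 minutes. Collect no fewer than ten fields per sample. The responding fraction is the Cerulean-positive count divided by the total stained count. Wild type reaches only roughly 10%, so use it and vehicle at the same time point as your references.

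Fourth, read the pattern. If wild type fails, or the mutant is negative at both times, troubleshoot. If you want to examine Fur afterward, inactivate it in both backgrounds. An isdB transcript that rises in the double mutant in culture but remains low in macrophages shows that Fur repression is not the explanation.

Order probes from this screen only if both strains respond late. If the mutant alone loses its early response, as you should expect here, record a general defect and choose promoters from a condition where it still induces genes, such as rich broth.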